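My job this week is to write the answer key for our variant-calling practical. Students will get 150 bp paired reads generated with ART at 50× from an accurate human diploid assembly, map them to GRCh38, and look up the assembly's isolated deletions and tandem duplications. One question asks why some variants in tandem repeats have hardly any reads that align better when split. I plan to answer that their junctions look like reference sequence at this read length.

These reads come from ART, so they never passed through a sequencer. The simulator samples fragments along the assembly and adds errors from a general quality profile. A junction inside a repeat gets about the same supply of good reads as any other position, and at 50× that supply is ample.

My answer would be a poor default for a real human Illumina library. There, most unsupported tandem duplications have junctions that could be told apart from the reference, and the usual trouble is a shortage of correct reads over them. I would have to measure distinctiveness and error-free junction coverage before naming a cause.

The practical has no such systematic shortage, and the source assembly is accurate. When a variant goes unsupported here, it is nearly always because the reads crossing its junction fit the reference just as well. Adding or removing a repeat copy can leave every 150 bp stretch looking like something already there.

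I'll keep the planned answer and give full marks for explaining that the junction is uninformative at this read length.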